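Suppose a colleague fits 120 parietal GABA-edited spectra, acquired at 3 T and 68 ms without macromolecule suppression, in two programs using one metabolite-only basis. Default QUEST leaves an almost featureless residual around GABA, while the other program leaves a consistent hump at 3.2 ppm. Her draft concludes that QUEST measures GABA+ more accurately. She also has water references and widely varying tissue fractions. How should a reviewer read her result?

The conclusion does not follow. The hump is a neighbouring feature of uncertain origin, and default QUEST can remove it by broadening GABA over it. Estimates from such fits can track grey matter worse than estimates from fits that leave the hump alone.

She should superimpose the components, baseline and residual on the mean spectrum over 2.8 to 3.4 ppm to see what took up that signal. She should also refit with a 3.0 ppm macromolecule Gaussian (two protons, 14 Hz across at half height), reporting it together with GABA as one sum. This brings QUEST's tracking into line, though she should not count on a gain in the other program. If the peak still spans 3.2 ppm, she should cap its width in about 20 spectra. If that reorders people, she should refit them all and report both versions.

For supporting evidence, she can take water-referenced values without tissue correction, scale each method to the global median, and rank-correlate them with grey matter fraction, excluding bivariate outliers. That check can miss baseline distortion.

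She should withdraw the accuracy claim and retain a model with its peak clear of 3.2 ppm and its baseline clear of the peak.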